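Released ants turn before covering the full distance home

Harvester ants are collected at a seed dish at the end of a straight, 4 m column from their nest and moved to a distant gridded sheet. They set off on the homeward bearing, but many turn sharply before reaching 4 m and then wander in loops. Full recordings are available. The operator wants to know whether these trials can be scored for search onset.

Keep the trials and score them normally. A first turn needs extra interpretation when the outbound route contained a bend, because the ant may be taking up the following leg's bearing, and post-turn headings must then be tested before search is declared. This column had a single straight leg, so there is no such bearing to take up.

Locate the earliest change of direction that exceeds 60° and continues for at least 20 cm. Record it as the start of search, and measure the heading and distance from the release point to that position. Use the same threshold for every ant.

A short run is not in itself a fault. Trail-following ants on unfamiliar ground may cover only part of the expected distance, possibly because the pheromone is missing. Excluding them would inflate the estimate of how far ants travel before searching. Report the distances as measured, in metres and as fractions of the 4 m route.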